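A biochemist naturally assumes that pigment in a thoroughly purified photosystem is built into it. But loose carotenoid can cling through several separations, and if the wild type carries more, the mutant seems to have lost a component.

Virologists are similarly tempted by RNA that bands with virus shells and resists digestion. Surely it is packaged? Yet cells with no virus yield resistant RNA at that position too. In both fields, keeping company with a structure gets mistaken for being inside it.

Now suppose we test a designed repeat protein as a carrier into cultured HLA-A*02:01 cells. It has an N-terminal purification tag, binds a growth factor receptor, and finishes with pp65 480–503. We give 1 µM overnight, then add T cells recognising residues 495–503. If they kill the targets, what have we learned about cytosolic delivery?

Ask whether mere company could produce this result as well. T cells see loaded MHC-I, however it was loaded. On antibodies, this same fragment, ending at its anchor residue, loads surface molecules from outside. We should suspect that on our carrier too, in which case killing would flatter a protein that delivers nothing.

Further purification won't help, since the intended molecule is itself the culprit. Extend it to residue 516. On antibodies, a native tail blocks outside loading, and is processed if it has at least seven residues, ideally 13–16. Then check ours: peptide–MHC staining should appear after 18 hours at 37 °C, be absent after three hours at 4 °C, and fall substantially without the peptide transporter TAP.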